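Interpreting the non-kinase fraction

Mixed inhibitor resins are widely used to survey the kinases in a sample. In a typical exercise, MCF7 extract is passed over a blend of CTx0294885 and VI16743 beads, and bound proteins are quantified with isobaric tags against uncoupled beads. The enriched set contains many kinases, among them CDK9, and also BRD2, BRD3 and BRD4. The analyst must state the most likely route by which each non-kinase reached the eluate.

The usual approach assigns each non-kinase to a recovered kinase partner, which overlooks inhibitors binding other pockets. CDK9 appears on such resins regardless, and BRD2 and BRD3 lack the motif by which BRD4 recruits it.

Instead, consult the ligands' history and examine the whole family. Both ligands, like other structurally diverse inhibitors, enrich all three proteins. Record them as putative direct bromodomain binders, whether or not an acetyl-lysine mimic is apparent. Enrichment alone cannot exclude indirect capture, so test whether a BET inhibitor removes them and whether they remain when a selective inhibitor displaces CDK9.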